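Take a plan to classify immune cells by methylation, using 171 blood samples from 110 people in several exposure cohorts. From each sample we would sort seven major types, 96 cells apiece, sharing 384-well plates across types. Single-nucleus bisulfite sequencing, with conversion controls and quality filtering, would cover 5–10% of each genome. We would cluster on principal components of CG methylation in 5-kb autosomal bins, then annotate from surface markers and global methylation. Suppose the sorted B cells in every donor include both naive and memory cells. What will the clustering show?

We would expect the cells to group by major immune type, with the B cells dividing into naive and memory clusters. Memory B cells lose CG methylation across broad regions as they pass through germinal centres, so even 5–10% coverage samples many informative bins per cell.

Could donor or batch differences create those groups instead? They would have to rival the differences between cell types or coincide with them. Genotype and exposure generally alter far less of the methylome than lineage and memory differentiation do, and conversion controls and filtering remove the main technical outliers. Our plates are shared across types, and naive and memory B cells come from the same sort in every donor, so both experience the same processing. Donor effects might add texture within a cluster, but they would not produce the same split in everyone.

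The expected result therefore holds. We should recover the major types, each drawing on many donors, with two principal B-cell clusters: naive cells with higher global CG methylation and memory cells with lower.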